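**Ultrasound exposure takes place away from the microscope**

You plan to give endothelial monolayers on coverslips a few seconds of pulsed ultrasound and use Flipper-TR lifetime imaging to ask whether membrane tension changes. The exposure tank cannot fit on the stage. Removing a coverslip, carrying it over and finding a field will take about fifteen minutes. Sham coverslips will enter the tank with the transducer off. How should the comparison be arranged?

**Problem.** A short response could end during transfer, leaving exposed and sham cells indistinguishable. Keeping the cells alive is not always necessary for this probe. Suspended MCF-7 cells stained before paraformaldehyde fixation show longer lifetimes after compression or osmotic swelling than controls fixed alike. Their compression signal is about a tenth above control with fixation at one minute, and is lost after ten more minutes of waiting. Adherent endothelial cells may also retain a signal, so test them before planning a large series.

**Check.** Incubate living monolayers with 1 µM Flipper-TR at 37 °C for 40 minutes. Transfer matched coverslips to 1× or 0.5× PBS. At the same elapsed time, image half from each buffer live and fix the others. Look for a longer lifetime in 0.5× PBS in both sets. If you also need to detect falling tension, repeat the live and fixed comparison with a treatment that lowers it.

**Procedure.**

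1. Stain fresh coverslips alive and arrange for fixation close to the tank.

2. Fix one set within about a minute of the last pulse. Keeping this delay short and equal is your priority.

3. Fix another set ten minutes later to look for recovery. Include shams at both times and an osmotic pair as the positive control.

4. Keep every coverslip in 4% paraformaldehyde for 15 minutes at room temperature, then rinse twice in PBS. As simple safeguards, leave the cells unpermeabilized and image them soon.

5. Image the membrane at mid-cell height in every group. Fit a double-exponential decay and use the component accounting for most photons.

6. Calculate the percentage change as 100 × (exposed lifetime − sham lifetime) / sham lifetime, using identically fixed samples. Do not convert it to absolute tension with the osmotic pair or a live calibration curve.

**Decision.** If the fixed osmotic pair fails to track the live one, or you need calibrated values or a single cell's time course, arrange ultrasound delivery on the microscope. Otherwise, start with timed fixation beside the tank.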